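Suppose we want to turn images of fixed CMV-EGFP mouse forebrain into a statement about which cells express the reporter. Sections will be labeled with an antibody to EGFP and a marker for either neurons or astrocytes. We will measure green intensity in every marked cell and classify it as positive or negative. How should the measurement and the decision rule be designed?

Start by writing a cell's intensity approximately as I = d × E + B. Here E is its EGFP content, d is how efficiently the stain detects that protein, and B is background, including crossover from the marker.

A bright neuron shows that d × E is large in that neuron. It doesn't give d for an astrocyte, whose faintness could reflect either factor.

In this tissue, routine staining is weak in astrocytes and becomes much stronger after heating. Fixed cells cannot make new EGFP, so the added specific signal means that routine detection was incomplete. Whether heat improves epitope exposure or antibody penetration remains open.

The first requirement is therefore to raise d. Before the primary antibody, heat sections at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine.

The second is to measure B where E is zero, using transgene-negative sections heated, co-stained and imaged identically.

Since d remains unknown, similar brightness doesn't establish equal expression across cell types. Classify a heated astrocyte as positive when its intensity exceeds the control range.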